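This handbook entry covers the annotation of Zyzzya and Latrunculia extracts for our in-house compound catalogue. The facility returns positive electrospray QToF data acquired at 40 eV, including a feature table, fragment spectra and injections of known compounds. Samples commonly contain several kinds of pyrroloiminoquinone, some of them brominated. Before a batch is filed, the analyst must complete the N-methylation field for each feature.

Never complete this field from loss of •CH₃ (15.0235 Da) or CH₄ (16.0313 Da) alone. Methyl-free members of the family give both, apparently through core rearrangement, and narrowing the tolerance cannot separate identical formulas.

1. Determine the mass bias from the known compounds. An offset of a few tens of ppm can lead to wrong formulas.

2. Establish the likely class, because fragment comparisons only make sense between relatives. Unbranched makaluvamines lose HCN and CH₃NO, while similarly small damirones lose CO. Ions at m/z 249–251 suggest discorhabdins, and one near 211.04 suggests tsitsikammamines.

3. Look for an extra 14.0157 Da over the unmethylated parent in both precursor and core fragments. This step matters most, because it shows that an added carbon exists and travels with the core. The calculated makaluvamine pair is 188.0818 and 202.0975. The approximate tsitsikammamine pair is 145.03 and 159.05.

4. Account for other substituents, which can hide or mimic the shift. Subtract 77.9105 Da per retained bromine, so that 280.0080 reduces to 202.0975. Consider O-methyl, S-methyl and side chains too. Unmethylated makaluvamine D gives m/z 201 by keeping one side-chain carbon.

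5. Enter "putative N-methyl" when formula and shifted fragments agree or an N-methyl reference spectrum matches. Enter "putatively unmethylated" for equivalent evidence of a methyl-free structure, regardless of methyl loss. Otherwise enter "unassigned". Expect gaps, since discorhabdins have no established N-methyl marker and putative 16,17-dehydro tsitsikammamines lack the markers above.

6. Confirm that makaluvamine I and A standards come out as unmethylated and methylated, respectively. The procedure derives from a single instrument and energy and is unvalidated. Disregard methyl-loss intensity unless it cleanly separates several standards of each kind within the class.

7. Record a methyl position only after NMR, or after matching both retention time and spectrum to a standard, because positional isomers share a formula.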